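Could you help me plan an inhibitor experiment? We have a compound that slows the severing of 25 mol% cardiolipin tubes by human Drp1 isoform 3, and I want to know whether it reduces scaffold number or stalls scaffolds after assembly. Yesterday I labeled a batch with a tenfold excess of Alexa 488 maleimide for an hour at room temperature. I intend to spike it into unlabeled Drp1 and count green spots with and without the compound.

That labeling essentially destroys lipid-stimulated GTPase activity, and unlabeled Drp1 would conceal the damage while you undercounted scaffolds. Results vary between labs, so check each probe unmixed, beside wild type.

1. Divide its GTPase rate with cardiolipin liposomes by its rate without. Discard it if the ratio is near one.
2. Require binding to tubes after ten minutes and a wash.
3. For a replacement, try C-terminal monomeric EGFP, mixed 1:1 with unlabeled protein once it passes. GFP weakens Drp1 at either end, and the better end is disputed. BODIPY-FL iodoacetamide can retain stimulation but risks aggregation.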